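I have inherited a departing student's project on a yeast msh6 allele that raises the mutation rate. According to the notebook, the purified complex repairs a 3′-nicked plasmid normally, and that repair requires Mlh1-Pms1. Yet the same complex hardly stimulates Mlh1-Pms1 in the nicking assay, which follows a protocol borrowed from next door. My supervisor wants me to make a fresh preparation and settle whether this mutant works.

The same mutant protein can support normal, endonuclease-dependent repair at 100 mM KCl and fail to activate that endonuclease at 140 mM. Two protocols could easily differ by that much, in which case a new preparation would just reproduce the disagreement.

Before growing any cells, I will reconstruct the salt at every stage of both recipes as Σ(concentration × volume)/total volume, remembering the storage buffers.

Then I will cross the conditions, running repair and nicking each at 100 and 140 mM, always alongside wild type. If salt explains the notebook, raising it should impair mutant repair, and lowering it should rescue mutant nicking. I need to see both reversals. My measure will be (mutant − background)/(wild type − background), from three experiments or more, labeled with its concentration.

There is little precedent for where the boundary lies, so my upper condition will be whatever wild type withstands, trying 140 mM first. If the outcomes do not reverse, I will turn to the preparation. Meanwhile I cannot call this mutant proficient.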